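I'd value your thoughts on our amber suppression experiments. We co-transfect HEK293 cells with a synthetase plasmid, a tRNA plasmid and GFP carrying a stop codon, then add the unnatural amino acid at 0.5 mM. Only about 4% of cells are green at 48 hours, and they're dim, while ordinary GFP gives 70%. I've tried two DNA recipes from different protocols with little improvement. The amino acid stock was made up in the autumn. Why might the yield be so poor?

My first suspect is too little suppressor tRNA, which is commonly limiting and hard to fix by adjusting ratios. Use a plasmid with four or more tRNA cassettes plus the synthetase, initially 1:1 with reporter. Confirm that the pair matches your amino acid and is intended for mammalian cells.

Next is the stock, which may have degraded or precipitated. Make it fresh (commonly 100 mM in 0.1 M NaOH, if the compound tolerates base), buffer with HEPES and add at transfection.

On one plate, compare no amino acid, old stock, and fresh at 0.5 and 1 mM. Rescue by fresh stock settles it, while no rise above the blank suggests a faulty or mismatched pair.

If yields stay low, try a permissive site such as GFP Y39, or co-express eRF1 E55D.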